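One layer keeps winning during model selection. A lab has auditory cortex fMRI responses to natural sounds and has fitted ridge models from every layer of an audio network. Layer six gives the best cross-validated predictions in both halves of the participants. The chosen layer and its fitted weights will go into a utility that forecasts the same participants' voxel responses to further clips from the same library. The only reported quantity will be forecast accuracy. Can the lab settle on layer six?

Network layers can contain features that cortex lacks, and metrics treat those features differently. Regression can give them little weight, whereas representational similarity analysis counts them against the layer. A highly repeatable winner can therefore change with the metric. This matters when a best layer is offered as the stage to which a brain region corresponds. Such a claim calls for both metrics, with their agreement compared against each one's reliability.

Here, however, the layer is being chosen to feed a ridge predictor, and forecast accuracy is the whole objective. Held-out regression performance measures exactly that. A different winner under a similarity analysis would give no reason to install a less accurate predictor.

Go ahead with layer six. Keep the selection of layer and ridge penalty inside the training folds, and estimate accuracy on sounds that played no part in either choice. Check that it improves on a simple spectrotemporal filterbank, then refit on all available sounds for use. Document it as the layer that gave the best ridge predictions for this library.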